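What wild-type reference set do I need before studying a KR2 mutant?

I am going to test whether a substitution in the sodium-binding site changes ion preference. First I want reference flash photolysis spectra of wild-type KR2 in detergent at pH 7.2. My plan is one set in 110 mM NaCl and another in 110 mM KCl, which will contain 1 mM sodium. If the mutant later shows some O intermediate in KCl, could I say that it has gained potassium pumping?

An O signal appears when flashed KR2 builds up a red-shifted intermediate late in its cycle, and the amount that builds up depends on the buffer. For wild type in detergent at pH 7.2, it is barely visible at 1 mM sodium, while adding 110 mM KCl brings out a small signal. Thus O in KCl need not be anything your mutant has gained, and that buffer cannot be taken as your zero.

Reports from different labs are mixed, so build the reference from your own wild-type preparation.

1. Above all, add a potassium-free condition. Use 50 mM Tris-HCl at pH 7.2 with 1 mM NaCl, and pair it with the identical buffer plus 110 mM KCl. Keep the high-sodium condition too.
2. Exchange the protein thoroughly so that residual sodium really is matched. Use one protein concentration and one flash energy throughout.
3. Measure O in each member of the pair and take the difference. This gives wild type's response to added KCl.
4. To probe the cause, try 110 mM of the chloride salt of N-methyl-D-glucamine (NMG), a large cation that is not transported, under otherwise identical conditions. Potassium probably acts as a weak substrate, but added salt might instead strengthen a faint sodium signal. A repeatable excess in KCl over NMG would favor an effect specific to the cation.
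5. Repeat the whole set with the mutant. The wild-type effect isn't established for mutants, so regard potassium as a possible substrate and give the mutant its own potassium-free baseline.
6. Assess ion preference by whole-cell voltage clamp. Put the mutation into membrane-targeted eKR2, since ordinary KR2 yields negligible current in mammalian cells. Vary the intracellular solution, which feeds this outward pump, comparing sodium and potassium against NMG for both proteins.

Record the expanded wild-type set now, and reserve "gained potassium pumping" for a difference you find in transport.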